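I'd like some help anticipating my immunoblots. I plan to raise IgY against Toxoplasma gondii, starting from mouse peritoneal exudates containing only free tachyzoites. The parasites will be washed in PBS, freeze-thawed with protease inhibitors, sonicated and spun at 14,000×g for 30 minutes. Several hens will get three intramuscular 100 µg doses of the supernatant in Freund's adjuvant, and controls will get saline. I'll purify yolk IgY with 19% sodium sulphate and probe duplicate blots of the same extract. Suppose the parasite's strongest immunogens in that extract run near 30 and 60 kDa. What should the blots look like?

Hens transfer circulating IgY into the yolk, so after boosting, yolk antibody mirrors their response to whatever was injected. Your supernatant is a mixture of many soluble parasite proteins and some small membrane fragments, and sodium sulphate precipitates total IgY without selecting for specificity. The blot will therefore show a polyclonal response, weighted towards the most abundant and immunogenic proteins.

Because the parasites come from mice, I did wonder whether host proteins could supply bands of their own, since hens respond well to mammalian albumin and immunoglobulin. To dominate the pattern, though, they would need to persist in appreciable amounts. Your exudates contain free tachyzoites without host cells to lyse into the extract, and each PBS wash removes the great majority of the soluble fluid protein. What remains might add a faint band, but it is unlikely to rival the main parasite antigens.

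With immune IgY, expect two prominent bands near 30 and 60 kDa, along with several weaker bands at other sizes. The 30 kDa band would fit SAG1, the major tachyzoite surface antigen, although size alone does not identify it. Intensities and minor bands will vary between hens, and the signal should be strongest in eggs collected roughly two weeks or more after boosting. The duplicate blot, probed with the same concentration of IgY from saline controls, should be blank or show only faint background.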